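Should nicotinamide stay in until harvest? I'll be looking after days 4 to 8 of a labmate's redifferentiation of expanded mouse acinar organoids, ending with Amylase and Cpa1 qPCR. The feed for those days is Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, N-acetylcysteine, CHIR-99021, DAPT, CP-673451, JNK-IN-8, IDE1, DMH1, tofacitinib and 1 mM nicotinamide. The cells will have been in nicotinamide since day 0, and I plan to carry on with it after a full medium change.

Yes, leave it in. The additives that cost these organoids their strong late enzyme mRNA induction are dexamethasone and picropodophyllin, when kept beyond day 4 at 10 µM and 0.2 µM respectively. Neither appears in your feed, so your medium change already takes care of that. Nicotinamide belongs to the base used for all eight days, and omitting it lowers acinar recovery. Make the medium exactly as listed and keep the cells in it until you collect RNA on day 8.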